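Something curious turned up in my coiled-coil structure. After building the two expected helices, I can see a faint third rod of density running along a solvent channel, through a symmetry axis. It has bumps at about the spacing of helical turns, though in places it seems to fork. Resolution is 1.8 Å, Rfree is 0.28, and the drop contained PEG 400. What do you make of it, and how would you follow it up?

My best bet is a third helix of your peptide, partly occupied and disordered about the symmetry axis. Superimposed copies would explain the forks, and unmodelled protein could contribute to that rather high Rfree. PEG comes second, although it usually gives thinner, smoother density. Noise also accumulates on symmetry axes, so check that the rod survives in an omit map.

Remove any waters in the channel, calculate a Polder map and inspect it at around 3 to 4 Å resolution. A helix should remain a thick rod, with turns 5.4 Å apart and side-chain stubs. If you have selenium or a usable sulfur signal, anomalous peaks along it would be strong evidence for peptide.

Then fit ideal polyalanine in both directions, with tight helical restraints and occupancy no higher than 0.5 on a twofold or 0.33 on a threefold. Let symmetry generate the other copies, making sure they don't repel each other. Compare difference maps and Rfree against PEG and an empty channel.

I'd also check for twinning, translational pseudosymmetry and missed superlattice spots, and try the subgroups lacking that axis, keeping the same free set expanded by symmetry. If the rod resolves into one clean helix and Rfree falls convincingly, adopt the lower symmetry. If it's a confirmed helix near 1/n occupancy that still overlaps its mate, you could try building in a temporary n-fold supercell, where REFMAC5 separates the copies by filling unmeasured reflections from the model. That map is heavily biased, so judge the result back in the true cell. If its direction and register remain ambiguous, leave it unmodelled and show the density in the paper.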